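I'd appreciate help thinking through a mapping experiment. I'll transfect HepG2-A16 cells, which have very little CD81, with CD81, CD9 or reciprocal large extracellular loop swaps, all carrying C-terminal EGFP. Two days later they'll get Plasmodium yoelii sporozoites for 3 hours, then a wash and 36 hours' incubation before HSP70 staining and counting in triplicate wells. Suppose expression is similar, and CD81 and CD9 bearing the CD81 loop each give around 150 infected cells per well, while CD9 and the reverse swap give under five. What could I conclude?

I picture each newly made tetraspanin folding its large loop inside the endoplasmic reticulum, then travelling to the surface over the two days after transfection. Its EGFP hangs in the cytoplasm, across the membrane from the swapped loop. Could that bulk disturb it? Tagged CD81 supports infection, and so does the tagged CD9 backbone carrying the CD81 loop, so both backbones tolerate the tag. It would have to disable only constructs bearing the CD9 loop, which seems unlikely. Surface staining would confirm that the inactive reverse swap arrives, if expression was judged only by EGFP.

Next I follow a sporozoite. During its three hours, it glides, passes through some cells and either forms a vacuole or fails to settle. The wash removes most free parasites, and over the next 36 hours those in vacuoles grow into recognisable HSP70-positive liver forms. A few stranded parasites might also stain, but the negative constructs limit that background to under five, against 150. The host protein is needed at entry, when transient expression is strong, so a later decline would not undo the result.

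I would conclude that CD81's large extracellular loop determines the difference between CD81 and CD9 in supporting P. yoelii infection in these cells. It is sufficient to confer activity on CD9, and CD9's loop cannot replace it in CD81. The remaining CD81 regions are interchangeable with those of CD9, although they may supply shared functions. This would not show that the parasite binds the loop directly.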